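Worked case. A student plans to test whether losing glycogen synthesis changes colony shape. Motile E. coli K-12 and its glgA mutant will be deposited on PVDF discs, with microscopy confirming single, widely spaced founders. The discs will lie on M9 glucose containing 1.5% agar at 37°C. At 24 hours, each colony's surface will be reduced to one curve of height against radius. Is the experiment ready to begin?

The familiar worry is that clumps or close neighbours will distort the colonies, but the microscopic check disposes of that.

Less obviously, the design relies on one material to keep its subjects in place while standing them on another. Whenever a layer is inserted, it is the new surface that determines what can move, whatever the properties of the support.

The support here is hard agar, and the inserted layer is PVDF, on which flagellated cells still travel, plausibly in a thin film of liquid. Within a day the colonies are asymmetric and differ from one another. Averaging around their centres smears the profiles, so a modest effect of glgA could be reported as no effect.

Hard agar does not immobilize E. coli on a filter, and the student must remove motility genetically before starting. She should delete the flagellin gene, fliC, rebuild the glgA mutation in that background, and use the ΔfliC parent as the control. This gives reproducible, axially symmetric colonies with the phase-variable adhesin genes flu and fimA left intact. Before averaging, she should image wild-type and ΔfliC colonies at 24 hours and confirm that the latter have circular outlines and matching profiles in every direction.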